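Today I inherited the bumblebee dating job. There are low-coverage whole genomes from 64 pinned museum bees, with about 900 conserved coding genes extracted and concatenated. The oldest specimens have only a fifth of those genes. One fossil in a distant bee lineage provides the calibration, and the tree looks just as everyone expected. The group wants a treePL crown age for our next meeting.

Like anyone, I'd start by resampling genes and dating the replicates. But they would all carry the same alignment decisions, which could stretch the outgroup branches and substantially change my age while the tree still looks right.

So I'll align twice, once respecting codons, and filter both at 15%, 50% and 80% of genes per bee, keeping the bees that anchor the crown and calibration. Each version needs branch lengths, smoothing cross-validation and dated bootstraps afresh, with the fossil fixed. I'll present the spread as a sensitivity range, and call any earlier number provisional.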